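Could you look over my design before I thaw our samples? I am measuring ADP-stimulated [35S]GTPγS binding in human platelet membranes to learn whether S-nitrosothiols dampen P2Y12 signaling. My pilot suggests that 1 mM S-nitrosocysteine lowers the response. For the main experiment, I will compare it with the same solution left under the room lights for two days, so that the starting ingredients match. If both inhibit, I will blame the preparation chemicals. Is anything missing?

Yes, you need to find out what the old solution does by itself. In brain sections, similarly aged S-nitrosocysteine can almost eliminate receptor responses, whereas fresh donor acts selectively and even boosts muscarinic signaling. Both of your solutions could inhibit P2Y12 for different reasons, and you would dismiss a real effect. That evidence is qualitative and may not carry over to platelets, so check directly.

1. Run untreated, pH-matched vehicle, fresh-donor and aged-stock groups, each with and without agonist.
2. Divide each group's agonist-minus-basal binding by the untreated difference, and multiply by 100.
3. Include other receptors, ideally one that you find fresh donor barely affects, since platelet alpha-2 adrenergic or other responses cannot be assumed insensitive. General suppression disqualifies the aged control, while demonstrated inactivity lets you keep it.
4. Add 1 mM dithiothreitol during labeling to see whether the fresh effect disappears.
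5. Compare fresh S-nitrosoglutathione, nitroprusside and 8-bromo-cGMP.

Reversible inhibition seen only with S-nitrosothiols would support S-nitrosylation, though it could also reflect S-thiolation.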